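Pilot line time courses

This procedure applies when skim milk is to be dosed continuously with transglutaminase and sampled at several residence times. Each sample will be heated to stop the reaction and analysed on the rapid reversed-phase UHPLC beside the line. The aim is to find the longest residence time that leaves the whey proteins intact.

1. Collect an identically held and heated enzyme-free control for each time, so that heat effects are matched.
2. Run each pair at equal loading on non-reducing SDS-PAGE. In pasteurized skim milk incubated with Activa YG, RP-HPLC whey peaks can grow while monomer bands fade with dose. The effect is unconfirmed for this line and instrument, so start with this check.
3. Accept a residence time only when its whey bands match the control's, because steady peaks alone do not demonstrate preservation.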